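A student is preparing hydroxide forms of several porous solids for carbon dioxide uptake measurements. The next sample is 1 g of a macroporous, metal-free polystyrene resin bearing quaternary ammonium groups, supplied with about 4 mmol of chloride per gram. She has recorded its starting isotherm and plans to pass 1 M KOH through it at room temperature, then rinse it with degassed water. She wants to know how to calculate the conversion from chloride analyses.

This resin contains no metal for hydroxide to strip out. With Co2Cl2(bbta), KOH can create Co(OH)2, which favors three 24-hour room-temperature soaks in 1 M ammonia at 1 mL per mg, although results across laboratories are mixed and need checking by diffraction. Here that side reaction is impossible, so use KOH as planned.

Each fixed cation releases one chloride on accepting one hydroxide. If the sample initially holds n₀ moles of chloride and retains n, then n₀ − n have exchanged, and conversion equals 1 − n/n₀. Continue until the effluent is chloride-free, rinse, and measure n.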